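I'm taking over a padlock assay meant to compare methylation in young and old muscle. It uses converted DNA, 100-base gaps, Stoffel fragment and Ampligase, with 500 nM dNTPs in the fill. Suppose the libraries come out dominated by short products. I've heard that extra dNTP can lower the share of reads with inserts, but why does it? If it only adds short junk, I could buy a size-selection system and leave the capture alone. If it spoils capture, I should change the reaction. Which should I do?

The cause hasn't been established. Extra dNTP might interfere with correct capture, or it might simply add empty circles that take over the PCR. Size selection could help in the second case, but a short band won't tell me which case I have. Labs don't all get the same dNTP effect either, so I need my own comparison before spending anything.

I'll capture one muscle sample in duplicate at 5, 50 and 500 nM, using 100 ng per tube and a 16-hour fill at 50 °C. I'll sequence without size selection and call a read empty when its arms are separated by under five bases. At a common depth, I'll compare insert fraction, unique on-target molecules and coverage. Total yield would mislead me, since it includes the empties.

If low dNTP wins overall, I'll change the fill. If it improves only the insert fraction, I'll try size selection. If 500 nM does just as well, it stays, and if all three are poor, I'll redesign the probes.

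So the purchase waits, and I'll set up the comparison with 50 nM as my working choice.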